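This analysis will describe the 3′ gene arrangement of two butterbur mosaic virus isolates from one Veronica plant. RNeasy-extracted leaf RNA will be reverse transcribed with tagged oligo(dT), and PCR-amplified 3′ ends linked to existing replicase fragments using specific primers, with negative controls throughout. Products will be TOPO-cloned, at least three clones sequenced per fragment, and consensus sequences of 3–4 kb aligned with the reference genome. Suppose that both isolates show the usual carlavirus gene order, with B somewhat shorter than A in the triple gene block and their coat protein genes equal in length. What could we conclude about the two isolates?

Gene order will be read from the open reading frames downstream of the replicase, which in a carlavirus encode the three triple gene block proteins, the coat protein and a cysteine-rich protein. Because both isolates come from one plant, template switching during amplification could join part of A to part of B. However, specific primers tie each 3′ end to its own replicase fragment, and a sporadic chimera or deletion would stand out among three or more clones. An exchange between the isolates would also preserve their gene order and would not ordinarily create a length difference. Such artefacts are therefore unlikely to explain this result.

The alignment will show where B is shorter and which reading frames are affected, although length alone will not tell us about movement or symptoms. We would conclude that the plant carries two distinguishable butterbur mosaic virus isolates with the standard carlavirus 3′ organisation, differing in triple gene block length while sharing a coat protein gene length, though not necessarily its sequence.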